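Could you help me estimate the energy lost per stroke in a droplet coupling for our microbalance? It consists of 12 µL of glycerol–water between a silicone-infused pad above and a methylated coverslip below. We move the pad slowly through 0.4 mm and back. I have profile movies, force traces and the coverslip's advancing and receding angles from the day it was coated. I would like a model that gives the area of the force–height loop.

The usual model pins the coverslip's contact line until it reaches a dry advancing or receding angle, then lets it slide. That can give the wrong loop here, because oil crosses the bridge and may form a pinning ridge. Expect roughly double the dry angle range and no plateaus, with the pad doing nearly all the sliding. Treating the coverslip as lubricated also misses this.

First, extract angle and radius at both ends for both stroke directions. Use those measured angles in your model.

Second, check for transfer with dyed oil, and look for a widened angle range by cycling a sessile drop's volume before and after oil contact.

Third, measure the cloaked tension γ by pendant drop. Calculate F = −2πγR sin θ + πR²γ(1/R₁ + 1/R₂) from the contact radius, angle and signed principal curvature radii at one plate.

Once that matches your sensor, take the enclosed loop area as the loss. Keep the pad on top during calibration, since that arrangement increases hysteresis. The evidence covers only slow motion, so remeasure for faster strokes.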